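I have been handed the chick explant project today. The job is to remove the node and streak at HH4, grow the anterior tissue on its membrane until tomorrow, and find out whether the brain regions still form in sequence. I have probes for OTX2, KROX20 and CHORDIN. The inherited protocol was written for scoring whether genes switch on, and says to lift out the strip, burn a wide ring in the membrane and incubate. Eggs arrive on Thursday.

That protocol can do for presence, but I need positions. Lifting out the strip leaves a slot, and inside a wide ring the neural halves can fold separately, collide and push backwards into it. I could find OTX2 behind KROX20 and wrongly blame lost node signals.

So I must close the slot and keep it closed. After clearing yolk and saline, I will nudge the sides together with an eyelash knife. Then I will burn small spots all around the explant, close to its edge, with the soldering iron at about 250°C. I will recheck contact, photograph the orientation and incubate for 24 hours.

This fix rests on example movies and stains, so Thursday is for filming pilots and finding a distance that holds without scorching.

I also need tightly confined intact embryos and stage-matched explants with nodes. Up to about a quarter of my operated explants may show CHORDIN, so I will co-stain all and analyse those separately. Normal order in the rest would mean only that coarse patterning continues without the node after excision.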